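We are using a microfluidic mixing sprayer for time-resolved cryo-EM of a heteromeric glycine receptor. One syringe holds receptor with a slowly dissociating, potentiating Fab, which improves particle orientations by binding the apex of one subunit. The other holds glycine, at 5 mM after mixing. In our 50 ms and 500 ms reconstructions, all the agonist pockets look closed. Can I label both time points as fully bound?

Best answer: That label could overcount glycine by an entire site and credit it with a closure the Fab caused. Your syringe arrangement exposes the receptor to potentiator first. By favoring the activated shape, the Fab may shut its subunit's pocket from the apex, leaving little chance for glycine to enter within half a second, even at 5 mM.

Map the whole Fab footprint, including glancing contacts on neighbors, and mark each pocket whose lid belongs to a touched subunit. Those are your candidates for being closed but empty. Process each time point in C1. Choose a display level at which glycine is clear in unmarked pockets and keep it for the marked ones. Glycine is tiny, so if you cannot see it anywhere, or side-chain quality differs between sites, report occupancy as undetermined.

Then spray a control in which receptor meets glycine before Fab. A pocket that fills only in this control supports kinetic exclusion. If it stays blank, consider competition, negative cooperativity or resolution. Support for remote exclusion is limited and comes from another receptor, so let this control decide your interpretation.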